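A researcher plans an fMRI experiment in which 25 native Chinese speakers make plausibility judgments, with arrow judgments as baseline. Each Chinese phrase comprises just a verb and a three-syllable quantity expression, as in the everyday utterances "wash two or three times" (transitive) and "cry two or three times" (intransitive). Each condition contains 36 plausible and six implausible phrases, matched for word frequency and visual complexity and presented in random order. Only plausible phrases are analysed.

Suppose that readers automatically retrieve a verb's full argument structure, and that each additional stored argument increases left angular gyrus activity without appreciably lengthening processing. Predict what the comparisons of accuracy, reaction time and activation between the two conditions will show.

On your assumptions, what matters is the structure stored with the verb. "Wash" brings a washer and something washed, while "cry" brings only a crier, and automatic retrieval preserves that difference even when neither phrase names an object.

I did consider whether the missing object would make the transitive phrases feel incomplete. If readers had to repair them on many trials, you could see slower responses, more rejections and extra activation unrelated to stored arguments. But Chinese routinely omits understood objects, and these are everyday utterances, so any such cost should be small. The quantity expression could also matter if it served as an object in only one condition, but "two or three times" counts events in both.

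With 36 of 42 phrases plausible, participants may lean towards answering yes. That bias is equal across conditions, and random ordering prevents a separate strategy for either verb type.

You should therefore expect high, similar accuracy and no appreciable reaction time difference, together with greater left angular gyrus activity for transitive than intransitive phrases. Both should engage much the same language network relative to arrows, and your assumptions predict no region favouring intransitives. Matched performance would fit the hypothesis and make general difficulty an unlikely explanation for the angular gyrus effect.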